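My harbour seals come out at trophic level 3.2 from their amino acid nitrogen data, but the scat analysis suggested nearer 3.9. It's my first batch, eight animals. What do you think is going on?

Most likely the equation is reading low. If you used the usual 7.6‰ enrichment per step, it is too large for seals, whose own step is about 4.3‰.

- Recalculate with a separate seal step, using TP = 2 + (Glu − Phe − 3.4 − 4.3)/7.6. That lifts your 3.2 to about 3.6.
- Allow for the scats, which cover only recent meals and depend on the trophic levels assigned to prey. A remaining gap of 0.3 is within the two methods' uncertainty.
- Check phenylalanine for a shoulder or poor integration, since reading 2‰ high costs about a quarter of a level.

If in doubt, run a few local prey fish. Sensible values there point to the seal enrichment factor, while low ones suggest the measurement or baseline assumption.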